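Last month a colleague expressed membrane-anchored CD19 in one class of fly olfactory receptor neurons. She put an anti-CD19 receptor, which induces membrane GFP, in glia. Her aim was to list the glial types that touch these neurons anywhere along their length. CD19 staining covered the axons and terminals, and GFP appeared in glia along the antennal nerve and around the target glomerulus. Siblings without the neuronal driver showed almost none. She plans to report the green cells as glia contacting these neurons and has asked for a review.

Labeling of this kind arises when a ligand on one membrane binds a synthetic Notch receptor on an adjoining one. The receptor is cleaved and releases a transcription factor, which turns on the reporter. A green cell has therefore touched a ligand-bearing surface.

That becomes a problem when green cells are claimed as synaptic partners. Even a neurexin fusion that is convincingly enriched at active zones can label unconnected neurons, probably through ligand remaining on axon shafts. For such a claim, one would start with synaptobrevin or syndecan fusions and select between them by testing known non-partners. The evidence for those choices is narrow and differs across labs, so anyone mapping synapses should check it in their own circuit.

Her question, however, is which glia touch the neurons anywhere. A glial cell wrapping an axon shaft is a correct answer, and ligand spread over the whole surface is what she needs. Confining it to synapses could lose cells she wants. Her design and interpretation are appropriate, and she can finish in the ordinary way.

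1. She should image experimental flies and driverless siblings at the same age and settings, so that the background is comparable.
2. She should confirm that the green cells are glia with Repo staining, and assign their types by position and shape.
3. She should check that their processes meet the CD19-positive axons or terminals, remembering that the reporter outlines the entire cell and does not mark the point of contact.
4. She should give the fraction of antennal lobes and nerves showing each type, alongside the control values.
5. She should stain for the tagged receptor before describing any type as unlabeled, since weak expression could hide a contact.

No change of ligand or additional screen is needed. She can report these cells as contacting glia, as she proposed.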